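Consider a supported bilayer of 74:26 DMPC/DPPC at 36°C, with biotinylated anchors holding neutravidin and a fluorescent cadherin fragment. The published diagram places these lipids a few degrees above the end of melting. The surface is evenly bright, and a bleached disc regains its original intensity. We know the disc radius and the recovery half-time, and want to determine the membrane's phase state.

Recovery arises when unbleached anchors diffuse inward. Its extent therefore reflects connectivity, while its half-time t reflects speed: D = 0.224w²/t for radius w. Unresolved islands lengthen paths without closing them, lowering D while preserving even brightness and full recovery. Hence D must be compared with a matched, fully fluid DMPC surface.

Neutravidin binding can apparently create such gel islands near melting, so bare-lipid data cannot exclude them. Hence atomic force microscopy at 36°C must both precede and follow coupling. Gel identity remains an inference, which you can test by reversible warming.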